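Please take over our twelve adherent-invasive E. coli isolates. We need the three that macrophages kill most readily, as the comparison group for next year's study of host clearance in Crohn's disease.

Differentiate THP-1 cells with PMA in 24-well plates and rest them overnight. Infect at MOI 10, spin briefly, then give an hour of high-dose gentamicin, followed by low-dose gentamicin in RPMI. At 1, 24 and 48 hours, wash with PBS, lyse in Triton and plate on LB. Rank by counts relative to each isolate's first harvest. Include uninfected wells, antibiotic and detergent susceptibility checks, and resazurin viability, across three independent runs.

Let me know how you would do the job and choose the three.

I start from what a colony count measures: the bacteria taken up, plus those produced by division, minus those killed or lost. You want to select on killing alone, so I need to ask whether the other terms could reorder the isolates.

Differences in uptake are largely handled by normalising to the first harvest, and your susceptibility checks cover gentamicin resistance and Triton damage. Division offsets killing, but an isolate that outgrows the attack is not being cleared, so a net count suits your purpose there. Loss is more troubling. What happens to a bacterium that leaves a macrophage alive? It enters gentamicin and dies, and I would credit the macrophage with the kill. Over 48 hours, even a modest difference in exit rate could compound enough to reorder the isolates. Resazurin averages over the whole well, so it could miss a small number of cells shedding many bacteria. Your comparison group might then include isolates that are good at escaping.

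To see those bacteria, I have to catch them before the antibiotic does. I would wash the wells twice at 22 and 46 hours, give two hours in antibiotic-free medium, and plate each well's whole supernatant as well as its lysate. I would check each isolate for growth by timed plating of macrophage-free supernatant, and shorten the window if needed. I would then rank by retention, with the released fraction alongside, and pick the lowest three whose release is also low.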